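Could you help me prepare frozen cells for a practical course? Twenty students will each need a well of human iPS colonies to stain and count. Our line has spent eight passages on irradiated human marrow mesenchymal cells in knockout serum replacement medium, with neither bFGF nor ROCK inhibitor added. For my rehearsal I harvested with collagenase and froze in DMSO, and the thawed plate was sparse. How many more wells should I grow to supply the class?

Your line grows on human mesenchymal feeders without added bFGF, and that changes the best harvest. In this system, Accutase single cells tend to give more colonies after thawing than collagenase clumps. Few individual cells survive, but their sheer number probably compensates. Try changing the harvest before expanding.

Rinse with PBS and add 1 ml of Accutase per well of a six-well plate. Leave at 37°C until the colonies disperse, trying nine minutes first. Pipette gently, add 4 ml of medium, strain, count, and spin at 200 × g for five minutes. Freeze one well per vial in DMSO as before. Thaw onto fresh mesenchymal feeders, and tell the students to leave out bFGF, which suppresses recovery here.

The evidence is too limited to promise a particular gain, so rehearse both harvests from matched wells. Count undifferentiated, alkaline phosphatase-positive colonies in triplicate wells around day 12. Divide the mean by the fraction of a vial seeded per well, and size your stock from that yield. Confirm karyotype and pluripotency markers too, since dissociation can favor abnormal clones.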